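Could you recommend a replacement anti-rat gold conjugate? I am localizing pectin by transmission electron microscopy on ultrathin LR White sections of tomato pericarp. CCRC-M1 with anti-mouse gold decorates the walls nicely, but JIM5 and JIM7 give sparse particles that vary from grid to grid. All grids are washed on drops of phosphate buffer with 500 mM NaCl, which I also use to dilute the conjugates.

Test your salt before ordering anything. The 500 mM NaCl that suits mouse CCRC antibodies can make rat JIM antibodies bind unreliably, which looks just like a bad conjugate.

Run matched JIM grids at 100 and 500 mM NaCl in 10 mM potassium phosphate, pH 7.2, changing both the washes and the conjugate diluent. Include known positive tissue and no-primary grids in each, since the evidence is limited and comes from fluorescence. If specific gold labeling recovers, adopt 100 mM for JIM grids only. If the positive tissue stays sparse in both, check the conjugate and primaries.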